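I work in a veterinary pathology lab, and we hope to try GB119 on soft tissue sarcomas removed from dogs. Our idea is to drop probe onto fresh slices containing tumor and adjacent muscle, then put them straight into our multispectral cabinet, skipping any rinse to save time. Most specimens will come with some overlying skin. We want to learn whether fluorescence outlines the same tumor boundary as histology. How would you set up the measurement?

Begin by finding out whether your images need two probe spectra. Without a rinse, intact GB119 stays on the slice, and a plain Cy5 map could include its residual glow in your boundary. In mouse flank tumor on a Maestro, activated probe emits a spectrum shifted from that of intact probe. The evidence stops at one unquantified example, and dog tissue in your cabinet may behave differently.

Use your first specimens as follows.

1. Image untreated tissue and the empty stage. Match these settings as closely as you can: 575–605 nm excitation, a 645 nm emission filter, and readings every 10 nm from 630 to 850 nm.
2. Place 2–3 µl drops of 10 µM GB119 on tumor, muscle and skin. Image the skin at once and use it, together with probe in a tube, as the intact reference.
3. Follow the tumor to peak activation and take the activated reference there. Thirty minutes is a starting point borrowed from mice. Subtract autofluorescence from both references, then scale and overlay them to see whether their shapes differ.
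4. Unmix into stage, tissue, intact probe and activated probe. Draw boundaries from the activated image alone.
5. On a separate tumor site, add probe with a 100-fold excess of the cathepsin inhibitor GB111-NH2. Residual activation is possible there, so keep it out of your intact reference.

Look for increasing activated signal on sarcoma, little on muscle, and suppression by inhibitor, all at matched times and all unrinsed. This approach does distinguish tumor from normal tissue in excised mouse brain, but whether it beats a single spectrum is an open question.

So is the reason for the shift, even if the inhibitor works. Should it come from tissue absorption or nonspecific binding, intact probe within a slice could look activated, so check positive areas against your histology.

Lastly, unmix the tumor, muscle and inhibitor sites again with the intact component left out. If signals and boundaries stay nearly the same, settle on one dye spectrum with baseline subtraction and an inhibitor control. If they move, make both components and the control your routine.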